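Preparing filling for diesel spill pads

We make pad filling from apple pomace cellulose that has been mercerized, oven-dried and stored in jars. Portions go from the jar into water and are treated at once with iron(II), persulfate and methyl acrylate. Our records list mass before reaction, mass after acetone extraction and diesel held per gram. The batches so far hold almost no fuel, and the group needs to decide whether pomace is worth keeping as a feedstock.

1. Before judging the feedstock, remake the filling from fiber stirred in room-temperature water for 24 hours, using 0.5 g in 100 mL. Drying probably closes its pores, so immediate reaction can leave it almost ungrafted.
2. Keep that water, fit a condenser and work in a hood. Air is acceptable, and nitrogen cannot replace swelling.
3. Add equimolar ferrous ammonium sulfate and potassium persulfate at 40 °C, trying a few millimolar, and stir for 10–15 minutes. Less iron may reduce grafting.
4. Slowly add distilled monomer to 0.24 mol/L and hold at 55–65 °C for two hours, because cooler or shorter reactions graft poorly.
5. Wash with water, Soxhlet-extract with acetone for 72 hours and dry, so loose polymer is not counted. Percent grafting is 100 × dry mass gained / starting dry mass.
6. Judge diesel uptake on highly grafted material. Light grafting may give none, whereas fiber that has nearly doubled in mass may hold a few grams per gram.
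7. Include replicates and unsoaked controls, since these expectations are unconfirmed for pomace.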